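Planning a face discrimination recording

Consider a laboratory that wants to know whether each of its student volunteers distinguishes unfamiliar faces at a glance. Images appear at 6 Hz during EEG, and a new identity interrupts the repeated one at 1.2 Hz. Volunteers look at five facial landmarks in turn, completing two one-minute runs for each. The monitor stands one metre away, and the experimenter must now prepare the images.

Face height should be settled first. Individual detection improves up to about 6.7° and then plateaus. The required height is 2 × distance × tan(angle/2), here about 11.7 cm.

Reducing faces to 3° might seem to make all landmarks equivalent. There is no clear sign that it does, and the identity response becomes so faint that, with these run lengths, only around one adult in seven reaches significance at all five.

Where time permits just one landmark, choose a point slightly below the nasion. Its advantage is provisional and can be checked by repeating recordings at several landmarks.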